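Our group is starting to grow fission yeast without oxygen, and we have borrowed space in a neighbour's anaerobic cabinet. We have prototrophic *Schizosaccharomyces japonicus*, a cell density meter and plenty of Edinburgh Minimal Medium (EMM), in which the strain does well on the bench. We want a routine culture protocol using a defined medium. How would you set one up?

Try EMM in that cabinet, at your working temperature, before building a protocol around it. Your yeast requires no sterol supplement and can grow about as quickly without air as with it in EMM at 37 °C. Success varies between groups, though, and nobody has established why.

Prepare aerobic overnights at 30 °C in EMM and in yeast extract with supplements (YES). Pass each into the same oxygen-purged medium inside the cabinet, let exponential growth finish, and then inoculate your test flasks. Skipping this passage lets lipids carried over from air give a misleading early rise.

Follow density alongside aerobic flasks of both media. Anaerobic YES is your positive control, while anaerobic *S. pombe* should stop dividing.

Adopt EMM if growth continues. If it supports growth only in air while anaerobic YES works, switch to this tested defined recipe: yeast nitrogen base without amino acids, 111 mM glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and uracil, histidine and leucine at 75 mg/l each. Keep every supplement, even for your prototroph.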